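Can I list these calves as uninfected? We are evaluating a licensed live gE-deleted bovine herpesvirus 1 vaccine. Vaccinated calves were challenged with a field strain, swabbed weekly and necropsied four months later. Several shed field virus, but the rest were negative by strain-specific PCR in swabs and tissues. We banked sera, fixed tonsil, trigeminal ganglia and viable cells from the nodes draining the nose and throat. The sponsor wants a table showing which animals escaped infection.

Results like yours can arise either because virus never took hold or because it replicated briefly between swabs and was contained. Late PCR may miss the second case. Before filling in the table, look for traces of gE, which your vaccine cannot make.

First, establish overt infection from vaccine-specific and field-specific PCR on swabs, tissue DNA and cell-associated RNA. Include the ganglia, where this virus becomes latent. Compare sera from before and after challenge, including the standard gE ELISA, but remember that flat titres cannot exclude a contained infection.

Second, and most importantly, test the node cells for gE memory. Confirm the deletion and omit any peptide the vaccine could encode. Start with 15-mers overlapping by 11 residues, at 5 µg/ml for about 14 hours, adding costimulation and a secretion inhibitor. Use bovine-reactive reagents for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

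Third, calculate stimulated minus medium-only percentages for every cytokine combination. Take 0.01% as a provisional threshold, raising it for sparse events or higher negative controls. Vaccinated calves that were never challenged are your best controls, backed by any pre-challenge cells.

Fourth, stain tonsil with a gE-specific antibody and read it blind beside uninfected, vaccine-only and challenge-only tissue. Protein may be long gone while memory remains, so test T cells whatever the slides show.

Finally, give the sponsor four categories:
- Calves with confirmed field-virus shedding were overtly infected.
- Calves with only reproducible gE-specific immunity, staining or trace field-virus nucleic acid probably controlled or cleared an infection, especially if assays agree.
- Calves with valid negatives everywhere and no antibody rise show no evidence of infection, which falls short of proving sterilising immunity.
- Otherwise negative calves with gaps or borderline readings are indeterminate.

The cell and tissue approach rests on limited SIV evidence and its accuracy is unknown, so check it on your control calves. These traces do not establish ongoing replication.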